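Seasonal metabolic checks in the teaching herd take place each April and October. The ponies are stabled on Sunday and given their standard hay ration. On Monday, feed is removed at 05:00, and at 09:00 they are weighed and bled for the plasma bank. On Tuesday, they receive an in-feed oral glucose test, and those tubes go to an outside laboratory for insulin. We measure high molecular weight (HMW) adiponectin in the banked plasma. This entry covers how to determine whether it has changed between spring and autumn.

1. Match each banked tube to its collection record. HMW adiponectin rises within two hours of a glucose meal, so samples taken after one cannot be compared with resting samples. Our bank is filled the day before the test, after four hours without feed in both seasons. The test cannot have affected it, and the values can be compared as measured.

2. Retrieve the April and October aliquots for each pony. Animals differ considerably in their usual concentrations, so each should serve as its own comparison. List any pony that lacks a pair, and leave it out of the paired analysis.

3. Thaw both aliquots together and mix them gently. Handling them alike keeps bench differences from being mistaken for seasonal ones.

4. Assay each pair in duplicate on the same plate, with the usual standards and control plasma. This keeps variation between plates out of each pony's change.

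5. Repeat any pair that fails the assay's acceptance limits. Poor duplicates and readings outside the standard curve do not give dependable concentrations, so adjust the dilution where needed.

6. Average the duplicates, then subtract April from October for each pony. Plot these differences, because a plot shows whether the herd moved together or a few animals account for the change.

7. Apply a Wilcoxon signed-rank test to the differences. It respects the pairing and does not require a normal distribution. Give the median change and its confidence interval so that readers can judge the size of the effect.

8. Record the result as the spring-to-autumn change in resting HMW adiponectin. Include the collection conditions and body weights, so that next year's staff can repeat the procedure and interpret any trend. File Tuesday's insulin results alongside it as usual.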